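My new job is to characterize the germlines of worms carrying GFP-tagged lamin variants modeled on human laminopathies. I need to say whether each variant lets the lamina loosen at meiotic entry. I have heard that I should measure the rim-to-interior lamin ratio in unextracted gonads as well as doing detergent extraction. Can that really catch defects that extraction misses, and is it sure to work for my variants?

Yes, it catches such defects in C. elegans gonads. Lamin with Ser32 and Ser403 changed to alanine extracts much like wild type, yet its ratio fails to fall at meiotic entry. That mutant is viable, too, so healthy plates shouldn't reassure me. What I can't know beforehand is whether any of my variants behave that way, since they may not affect phosphorylation at all. I'll find out by doing both assays.

First, I need wild type with the identical tag, and about five unextracted gonads from it and from each variant. I'll take single confocal planes of mitotic and transition-zone nuclei and have the files coded so that I score blind.

For each nucleus, I'll subtract background and divide rim intensity by interior intensity. For each gonad, I'll divide the mean transition-zone ratio by the mean mitotic ratio. Wild type has to come out below 1 before I interpret anything else. Then I'll compare each variant directly with it, counting gonads as replicates and adding more if the confidence intervals are wide. I won't describe a fall as inward movement, because losing lamin from the rim would lower the ratio too.

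I still want extraction for grading severity, since strong defects, such as loss of CHK-2, block both changes. Separate gonads will get 0.5% Triton X-100 in PBS for 5 min and 2% formaldehyde for 10 min, with imaging within 24 h. I'll express early meiotic rim signal as a percentage of mitotic rim signal. I must stay away from later nuclei, as even normal lamin resists detergent again by mid-pachytene.

A variant blocked in both assays goes down as strongly defective, and one that extracts normally with a smaller fall as partially defective. Matching wild type in both means no detectable effect in these assays. I'll book confocal time for the unextracted gonads first.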